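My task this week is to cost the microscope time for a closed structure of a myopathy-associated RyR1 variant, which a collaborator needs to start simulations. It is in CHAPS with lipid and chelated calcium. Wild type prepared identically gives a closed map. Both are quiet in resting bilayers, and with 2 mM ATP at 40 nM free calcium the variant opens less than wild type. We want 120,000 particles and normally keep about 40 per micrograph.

The estimate depends on whether most particles will be closed. I would doubt that for a sensitized channel, because CHAPS with lipid can tip an easily opened mutant into an open majority even when its resting traces are quiet. The warning sign is activity well above wild type under mild stimulation.

We already have that measurement, and this variant responds less than wild type. Wild type itself stays closed in this preparation, so I have no reason to expect a less responsive channel to open. The ordinary estimate will do.

Dividing 120,000 particles by 40 per micrograph gives 3,000 micrographs. I will convert that to hours at the facility's collection rate and add our normal allowance for poor ice and variable particle quality. There is no need to budget for a rare closed class or a second set of grids with a modulator.

I will request one standard collection, process it as we did wild type, and inspect the inner helices and gate radius during routine validation before sending the coordinates.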